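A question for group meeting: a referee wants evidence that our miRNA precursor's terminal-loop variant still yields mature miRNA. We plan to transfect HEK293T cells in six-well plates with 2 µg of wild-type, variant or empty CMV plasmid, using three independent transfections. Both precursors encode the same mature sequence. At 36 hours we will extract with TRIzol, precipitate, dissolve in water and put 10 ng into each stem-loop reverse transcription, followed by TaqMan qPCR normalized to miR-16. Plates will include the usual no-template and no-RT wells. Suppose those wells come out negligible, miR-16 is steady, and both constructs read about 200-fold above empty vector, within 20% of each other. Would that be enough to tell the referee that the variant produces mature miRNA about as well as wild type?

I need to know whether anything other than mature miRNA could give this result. Suppose the variant were never processed at all. Its cells would still contain the target sequence in unprocessed transcripts and in the transfected plasmid. Stem-loop priming favours the mature 3′ end, which helps against the transcripts, but TRIzol does not remove all DNA and the protocol has no DNase step. Equal doses of two nearly identical plasmids could give closely matched readings, with empty vector low and miR-16 steady.

Would the no-RT wells expose that? They would only if the DNA signal arose without the enzyme. I might expect so, but the controls do not establish it, and the answer comes from limited experimental evidence rather than from deduction. Precursor-encoding plasmid does register as mature miRNA, and most of that signal requires reverse transcription, probably because the enzyme copies DNA. Clean no-RT wells can therefore accompany a badly inflated result, although the extent varies by assay.

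So no, this would not be enough. I would split each RNA, digest 5 µg with 4 units of DNase I for an hour at 37°C, inactivate the enzyme, and compare 10 ng with a mock-treated portion. Plasmid alone should lose its signal under the same treatment. I would claim similar production only if both constructs still agree, well above empty vector, after digestion.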